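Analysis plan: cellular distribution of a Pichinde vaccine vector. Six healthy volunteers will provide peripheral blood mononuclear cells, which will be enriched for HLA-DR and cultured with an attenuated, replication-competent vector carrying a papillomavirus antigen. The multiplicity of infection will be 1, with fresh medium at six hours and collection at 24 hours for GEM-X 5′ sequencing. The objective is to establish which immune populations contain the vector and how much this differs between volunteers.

Libraries will be made with the supplied oligo-dT primer and sequenced to at least 30,000 reads per cell. This chemistry detects Pichinde vector RNA despite its missing poly(A) tail, so the possible extra sensitivity of custom primers is not required.

All samples, including one mock per volunteer, will be aligned to a human reference extended with the four viral genes and the transgene. Default alignment would leave these reads uncounted.

The endpoint is the number of cells with any vector gene detected, divided by all cells of that type from that volunteer. We anticipate about one in three monocytes and around one in a hundred lymphocytes or fewer. Values will be shown individually because donors vary widely, with denominators given for rare dendritic subsets.

Quality control will require negative mocks. Ambient viral RNA, which mocks cannot expose, will be assessed in empty droplets and lymphocytes from treated cultures. Appreciable background will prompt us to try a higher threshold.

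Detection does not establish productive infection, and some infected cells may be missed. The endpoint will therefore be named the vector-RNA-positive fraction.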